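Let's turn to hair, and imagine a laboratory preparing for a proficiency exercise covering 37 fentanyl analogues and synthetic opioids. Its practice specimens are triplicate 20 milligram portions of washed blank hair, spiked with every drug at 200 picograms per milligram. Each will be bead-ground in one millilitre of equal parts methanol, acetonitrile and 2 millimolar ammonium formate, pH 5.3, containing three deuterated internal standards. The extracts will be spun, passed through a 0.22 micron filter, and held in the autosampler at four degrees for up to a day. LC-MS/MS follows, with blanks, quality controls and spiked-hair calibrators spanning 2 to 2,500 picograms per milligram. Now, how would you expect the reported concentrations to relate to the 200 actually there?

Picture one of your spiked molecules. It starts on or near the hair surface, is briefly warmed and shaken during grinding, and dissolves in a liquid that is two-thirds organic solvent. At 4 nanograms per millilitre it could be vulnerable to adsorption, but that solvent keeps it largely off the filter and vial walls. Any consistent loss or ion suppression also affects the spiked-hair calibrators and mostly cancels, although drugs without their own deuterated standard will scatter somewhat more.

It then waits for up to a day, and you might wonder whether late injections will read low. Losing 15% in that time would require a half-life of about four days. Most fentanyl analogues are robust amides, and four degrees, mild acidity and a solvent that denatures enzymes give them little opportunity to react. Even esters such as remifentanil are well protected under those conditions. The molecule should reach the source intact, and quality controls at the end of the run would reveal an exception.

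What it never experiences is being locked inside a growing hair. Your practice specimens therefore cannot establish extraction efficiency for authentic proficiency hair, but this causes no bias here because specimens and calibrators are both spiked.

I would expect results close to 200 picograms per milligram across the panel, generally within roughly 15–20%, or about 160–240, with no meaningful downward trend with injection order.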